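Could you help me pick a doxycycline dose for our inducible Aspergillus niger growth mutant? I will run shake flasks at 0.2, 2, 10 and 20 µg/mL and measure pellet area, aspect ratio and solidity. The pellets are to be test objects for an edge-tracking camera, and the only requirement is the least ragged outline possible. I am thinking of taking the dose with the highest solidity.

Sorting by solidity is the usual choice, and its weakness appears when the goal is biological recovery, because an A. niger mutant's pellets can become more ragged while returning towards the parent in other respects. Your camera just needs an even edge, so raggedness counts against a pellet whatever produces it.

Check that the outlines are accurate, keeping magnification and thresholding constant. Divide each pellet's area by the area of its convex outline, average per flask and then across replicates, and use the dose with the highest mean solidity.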